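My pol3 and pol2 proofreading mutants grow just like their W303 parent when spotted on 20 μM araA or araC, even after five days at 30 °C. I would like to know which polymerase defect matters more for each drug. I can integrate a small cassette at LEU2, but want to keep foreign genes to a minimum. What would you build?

Spots fade only when these drugs are converted into nucleotides, and yeast performs the first phosphorylation poorly, so even vulnerable mutants look healthy. Build your cassette from two human genes, adenosine kinase (ADK) and deoxycytidine kinase (DCK). Restore ADE2 and URA3, then repeat the spotting across several doses on defined agar minus thiamine, adenine, uracil and leucine. Yeast's own uptake is sufficient there, though it may not be elsewhere. The tempting combination of hENT1 and DCK buys unnecessary transport while leaving araA to an enzyme that handles it relatively badly.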